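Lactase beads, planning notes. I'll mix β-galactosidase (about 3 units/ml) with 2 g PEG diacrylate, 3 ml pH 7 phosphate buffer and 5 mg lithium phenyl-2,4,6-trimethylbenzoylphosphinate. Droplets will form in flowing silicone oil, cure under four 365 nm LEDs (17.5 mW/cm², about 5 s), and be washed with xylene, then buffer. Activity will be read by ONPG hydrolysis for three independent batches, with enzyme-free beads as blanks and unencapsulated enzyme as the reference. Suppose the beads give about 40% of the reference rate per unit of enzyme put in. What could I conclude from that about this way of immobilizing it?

The yellow colour tells me how fast ONPG reaches working enzyme and the product gets back into solution. Without active enzyme, the beads should match the enzyme-free blanks, which cover scattering and background hydrolysis. So the activity is real, and I need to think about what lowered it.

Could the lamps alone have done it? The dose is 17.5 mW/cm² for 5 s, or about 0.09 J/cm², at a wavelength this protein barely absorbs. Even if a millimetre of water absorbed all of it, the temperature would rise by only about 0.2 °C. A few seconds in flowing oil also gives little opportunity for heating from the LED housings. Neither comes close to explaining a 60% loss. Radicals from the initiator and growing acrylate chains, or contact with xylene, are more credible sources of damage.

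Would fully intact enzyme necessarily give 100%, though? Some can be lost in the washes, and a gel of roughly 40% polymer slows substrate entry and product exit. In beads a few hundred micrometres across or larger, that could plausibly cost a substantial part of the rate. These effects belong in the method's overall performance, but they stop me from equating rate with enzyme survival. I'd also check that the liquid stops turning yellow once the beads are removed, since leaked enzyme would give the same signal.

I would conclude that the method makes active beads with an apparent activity yield of about 40%, for this bead size and these assay conditions. The shortfall reflects formulation, curing chemistry, washing and transport together, with light or heat alone unlikely to contribute much. I couldn't say that 60% of the enzyme was destroyed. To improve the yield, I'd first assay the aqueous washes and compare crushed with intact beads, which would show how much is lost or merely hard to reach.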